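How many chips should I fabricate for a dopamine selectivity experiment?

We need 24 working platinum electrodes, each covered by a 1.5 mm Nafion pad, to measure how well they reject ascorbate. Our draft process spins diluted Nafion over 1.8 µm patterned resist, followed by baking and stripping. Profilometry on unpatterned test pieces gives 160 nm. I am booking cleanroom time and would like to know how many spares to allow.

Switch to 15–20 µm resist before budgeting spares, because your yield depends on the pads separating cleanly. Although 1.8 µm looks generous beside 160 nm, that film starts as tens of micrometres of liquid. It can dry across low walls and tear during stripping, exposing platinum to ascorbate. Deep wells help each pad dry unconnected to its surroundings. No published yield comparison supports a particular allowance, so run a pilot with the deeper wells, then divide 24 by the fraction of electrodes that work and add a margin.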